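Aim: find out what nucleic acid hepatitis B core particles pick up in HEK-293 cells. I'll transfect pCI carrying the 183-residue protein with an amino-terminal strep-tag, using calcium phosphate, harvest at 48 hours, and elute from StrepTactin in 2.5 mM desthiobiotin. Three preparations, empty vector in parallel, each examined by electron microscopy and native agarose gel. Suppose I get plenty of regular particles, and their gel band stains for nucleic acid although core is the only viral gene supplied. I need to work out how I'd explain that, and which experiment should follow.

Full-length core has an assembly domain followed by an arginine-rich carboxy-terminal tail, which faces the particle interior and binds nucleic acid with little sequence preference. Selective packaging of pregenomic RNA needs the viral polymerase and the epsilon signal, but assembly around other RNA needs neither.

The tag could alter how much core the cells make. However, I would have plenty of regular particles, and my question concerns their contents, so a shift in yield would not change the interpretation.

The likeliest explanation is that the tails captured RNA available during assembly, meaning host RNA and probably some core transcript. A blank empty-vector lane would tie the signal to the particles.

Next, I will treat intact particles with nuclease and rerun the gel, expecting enclosed material to remain with the band. I will then inactivate the nuclease, release the contents with proteinase K and SDS, extract them, and compare untreated, RNase-treated and DNase-treated aliquots. I expect a range of sizes that disappears with RNase and survives DNase. Sequencing that RNA will identify what was packaged.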